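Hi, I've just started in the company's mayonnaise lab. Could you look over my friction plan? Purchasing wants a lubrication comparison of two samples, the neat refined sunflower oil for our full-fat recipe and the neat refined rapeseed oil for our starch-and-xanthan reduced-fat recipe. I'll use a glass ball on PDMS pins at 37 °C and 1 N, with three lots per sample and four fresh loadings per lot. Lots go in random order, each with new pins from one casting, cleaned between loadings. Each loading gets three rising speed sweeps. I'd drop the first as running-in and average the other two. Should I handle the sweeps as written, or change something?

The instrument will record friction against speed for oil between glass and PDMS, and averaging sweeps two and three assumes that they are repeat readings of the same state. The concern with discarding a first sweep is that it may be the only one taken on intact material.

That would matter for mayonnaise, where shear can break droplets, release oil and disrupt a starch network, so that successive sweeps measure different things. Your samples, however, are neat refined oils. The starch and xanthan belong to a recipe and never enter the contact. Both oils are Newtonian liquids at 37 °C, with no structure for the first sweep to destroy, and oxidation over such a short run should be negligible. First-sweep differences will mostly reflect seating of the contact and spreading of the oil, which is properly called running-in.

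The pins could carry history, through wear or oil uptake. But triglycerides swell PDMS only slightly, the contact is lubricated, and each lot gets new pins, so one oil cannot contaminate the other. Using one casting controls stiffness, while random order keeps instrument drift from lining up with oil type. Using only rising sweeps also avoids mixing directions in the average.

Averaging at each speed preserves the distinction between lubrication regimes, and three lots provide real replication above the repeated loadings. The oils may well prove similar, and the result will describe the oils rather than the finished mayonnaises, but that is the comparison Purchasing requested.

Handle the sweeps as written: drop the first and average the second and third at each speed. I am confident this is appropriate for these two neat oils, and the plan needs no change.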